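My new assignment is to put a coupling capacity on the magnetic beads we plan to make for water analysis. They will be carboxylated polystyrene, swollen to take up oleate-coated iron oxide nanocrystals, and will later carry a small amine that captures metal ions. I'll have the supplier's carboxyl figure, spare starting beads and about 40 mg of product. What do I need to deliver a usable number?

I'm tempted to copy the supplier's figure or titrate the product. But with oleate-capped CdSe/CdS dots in carboxylated polystyrene, the particles sit near the surface and small-amine coupling goes down by one-third to two-thirds while titratable acid goes up. I can't assume that loss for iron oxide, so I won't apply a discount. My starting point should be a bind-and-release assay on the magnetic beads, with the spare beads alongside to show whether anything changes.

For each, I'll need 5 mg, activated in pH 5 MES with excess EDC/sulfo-NHS for one hour. Then comes the reporter amine, 0.2 µmol N-APPA, overnight in pH 8 phosphate. I'll wash, allow 45 minutes in 4 mM TCEP, and clear out every bead before reading at 343 nm. An extinction coefficient of 8,000 M⁻¹cm⁻¹, with my path length, volume and mass, gets me to nmol/mg.

That dose can only show 40 nmol/mg, so I'll reserve beads for a larger one. The number I hand over will be the saturated result from the magnetic product.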